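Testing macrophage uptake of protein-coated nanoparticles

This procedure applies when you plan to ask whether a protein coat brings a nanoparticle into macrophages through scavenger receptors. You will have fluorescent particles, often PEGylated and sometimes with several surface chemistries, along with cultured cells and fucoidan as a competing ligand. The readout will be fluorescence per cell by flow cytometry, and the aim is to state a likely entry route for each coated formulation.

1. Assign four groups to every surface chemistry: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Comparing only the coated groups assumes that fucoidan does nothing but block. In fact, high doses increase uptake of bare PEG-b-PPS polymersomes by serum-free RAW 264.7 cells, for unknown reasons. This is established for one supplier's fucoidan, so use the bare groups to check other preparations, cells and materials.

2. Wash the cells and work without serum. Otherwise serum proteins can adsorb to particles that are meant to be bare.

3. Incubate with 2.5 mg/mL fucoidan or vehicle for 30 minutes, then with particles for 2 hours, both at 37 °C. Handle all groups together so that their responses are comparable.

4. Measure median fluorescence and subtract the cell-only value, because cells fluoresce on their own.

5. Check viability and surface SR-A1 at your dose, since damage or altered receptor levels would complicate interpretation. Normal staining does not replace step 1, as the rise occurs without a detectable change in SR-A1.

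6. When titrating, include bare particles at each concentration. Simply using less fucoidan can cost you the inhibition, which in the polymersome system appears at 2.5 mg/mL but not at 0.25 or 0.025 mg/mL.

7. Examine the bare groups first, because they determine what the coated groups mean. No change gives no sign of the problem. A decrease means that the coating alone cannot account for inhibition. After an increase, lower coated uptake supports a coating-dependent, fucoidan-sensitive route, whereas equal or higher coated uptake leaves receptor involvement unanswered.

8. Add a receptor-specific test before naming SR-A1, because fucoidan binds other targets too. Knockdown or a blocking antibody is worth trying first. Until then, report only what the paired bare and coated responses support.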